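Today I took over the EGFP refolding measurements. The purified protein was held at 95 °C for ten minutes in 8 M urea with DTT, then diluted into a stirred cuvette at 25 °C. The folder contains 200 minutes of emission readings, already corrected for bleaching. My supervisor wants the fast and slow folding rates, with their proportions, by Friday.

I must not assume that the tail is folding. Even without deliberate chromophore reduction, a tenth to a fifth of the signal may reflect immature molecules maturing, at roughly 0.02 min⁻¹. A two-exponential fit would probably drag my slow folding rate downward, so I will allow a third, freely fitted term. I also need this EGFP's own reoxidation rate, measured by adding 5 mM dithionite during denaturation and diluting into aerated buffer. Should that agree with the third rate, I will label the tail maturation and calculate folding proportions from the two faster amplitudes alone.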